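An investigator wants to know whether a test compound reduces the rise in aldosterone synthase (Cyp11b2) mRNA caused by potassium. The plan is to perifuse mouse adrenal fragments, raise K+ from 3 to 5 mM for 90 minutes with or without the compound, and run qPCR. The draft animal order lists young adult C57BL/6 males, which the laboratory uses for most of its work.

A quick reading of this experiment could credit the compound with blocking a response that never occurred, or dismiss it because it matched an equally flat vehicle group.

**1. What should change in the plan, and why?**

Order females. This stimulus roughly doubles Cyp11b2 mRNA in female fragments, whereas male fragments are expected to stay near baseline. Both sexes raise aldosterone on a high-potassium diet, but that does not guarantee a response in isolated tissue. The mechanism behind the difference is unknown.

**2. How should the experiment be performed?**

Allow about six eight-week-old C57BL/6 females each for vehicle, compound and 10 nM tacrolimus, which should abolish induction. Feed a diet below 0.02% potassium overnight, a step whose necessity has not been tested. Trim the fat from the adrenals and quarter them, assigning one whole gland to stimulation and its partner to control.

Perifuse with carbogen-gassed medium at 37°C and 0.15 mL/min. Give 30 minutes at 3 mM K+, followed by 60 minutes with treatment. Continue treatment for another 90 minutes with the stimulated gland at 5 mM and the control at 3 mM.

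Normalize each Cyp11b2 Ct to a reference gene, then subtract control from stimulated to get each animal's ΔΔCt. Report fold change as 2^(−ΔΔCt), and compare treatments using ΔΔCt.

**3. What must be established before claiming inhibition?**

A vehicle-only pilot should show a shift of about one cycle. Its standard deviation, s, gives roughly 16s²/d² mice per group for 80% power to detect d cycles. If nothing shifts, check sex and diet before strengthening or lengthening the stimulus.

Evidence on males is limited, and other conditions or strains might work. Anyone who needs males should first establish an effective stimulus, with females alongside as positive controls, and analyze the sexes separately.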